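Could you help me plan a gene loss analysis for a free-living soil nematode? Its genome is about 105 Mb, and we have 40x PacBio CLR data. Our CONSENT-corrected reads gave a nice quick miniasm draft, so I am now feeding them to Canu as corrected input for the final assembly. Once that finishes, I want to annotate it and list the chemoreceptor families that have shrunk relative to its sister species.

Your final assembly skips Canu's own correction, which could create false gene losses. On CONSENT reads, Canu can drop about a third of the genome and lose over tenfold in contiguity, however good the miniasm draft looks.

Restart Canu from the raw reads. Also assemble those with miniasm, since correcting first sometimes fragments its contigs too. Polish the candidates, including your existing draft, and compare contiguity, base accuracy and length against 105 Mb. The evidence is narrow, so let that comparison decide. Annotate the best assembly, and check apparent losses against the raw reads.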